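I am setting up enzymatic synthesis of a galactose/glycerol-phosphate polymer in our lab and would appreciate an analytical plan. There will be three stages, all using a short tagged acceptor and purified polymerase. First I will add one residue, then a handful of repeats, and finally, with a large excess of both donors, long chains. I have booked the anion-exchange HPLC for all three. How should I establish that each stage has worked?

Keep your booking for the first and last stages, and move the middle stage to PAGE. That is where the column is liable to make a successful reaction look like a failure.

With Cps7D products on CarboPac PA100, eluted with NaCl at pH 8, short tagged acceptors can gain five complete repeats with little change in retention. The later shift from each glycerol-phosphate is roughly cancelled by the earlier shift from galactose. If your enzyme or column conditions differ, regard an unmoved peak as inconclusive and follow the same plan.

1. For the single transfer, supply only the donor that the acceptor's end requires. Compare the product with unreacted acceptor by HPLC. Expect an earlier peak for galactose and a later one for glycerol-phosphate.
2. For the handful of repeats, set up the reaction with both donors and a matching tube without acceptor. Do not skip that tube, because untagged polymer made from scratch stains on the gel as well.
3. Mix 10 µl of each with 10 µl of 2 M sucrose as an initial loading, and prepare unreacted acceptor in the same way.
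4. Run all three on one 25% polyacrylamide gel and stain with Alcian blue/silver. The gel separates by size and charge and reveals the extension that the column obscures.
5. Look for new products that require the acceptor. Report these as extension, without a repeat count, since resolution at one to five repeats is not established.
6. For long chains, return to anion exchange, where intermediate to long polymers elute later as they grow. The length at which this starts is not defined, so put any sample that remains near the starting position on the gel too.

Sign off the middle stage when the gel shows acceptor-dependent products, and then proceed to the long chains.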